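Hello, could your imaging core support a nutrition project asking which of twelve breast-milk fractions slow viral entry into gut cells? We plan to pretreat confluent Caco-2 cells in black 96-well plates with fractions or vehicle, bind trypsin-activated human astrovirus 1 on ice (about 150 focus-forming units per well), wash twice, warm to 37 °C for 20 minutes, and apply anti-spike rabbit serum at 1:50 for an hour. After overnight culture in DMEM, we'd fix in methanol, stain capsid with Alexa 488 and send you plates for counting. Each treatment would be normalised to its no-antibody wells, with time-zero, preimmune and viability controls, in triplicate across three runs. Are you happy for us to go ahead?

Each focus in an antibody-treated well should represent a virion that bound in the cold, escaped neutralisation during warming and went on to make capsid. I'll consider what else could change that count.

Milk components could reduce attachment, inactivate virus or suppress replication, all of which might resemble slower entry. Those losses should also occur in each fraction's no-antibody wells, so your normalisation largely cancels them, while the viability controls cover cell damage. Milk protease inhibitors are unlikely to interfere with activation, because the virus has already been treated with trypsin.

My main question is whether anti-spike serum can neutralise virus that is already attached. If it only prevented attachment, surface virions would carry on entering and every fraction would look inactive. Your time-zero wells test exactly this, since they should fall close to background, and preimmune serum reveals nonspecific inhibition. The assumption still untested is that a useful share of virus escapes within 20 minutes. Slower entry lowers the count, so vehicle wells must sit well above background. If only ten or so of your 150 foci survived, counting noise alone would be about a third of the signal and could hide a real delay.

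General principles cannot supply that timing, and textbook uptake rates would suggest that 20 minutes is enough. The measured timing for astrovirus 1 in Caco-2 cells indicates otherwise: with polyclonal anti-spike serum, half the virus needs roughly two hours to escape. That is slower than genome release and slower than escape from a monoclonal, so the interval depends on the stopping reagent as well as on uptake. Your controls would probably show a nearly empty assay, but only after the milk fractions had been spent.

We can count the plates, but please calibrate the warming step first, since the two-hour estimate rests on limited evidence and other systems behave differently. Using vehicle alone, add your 1:50 serum at 0, 20, 60, 120, 180 and 240 minutes, extending the series if counts are still rising. Run the twelve fractions at the time when counts reach half those of the no-antibody wells.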